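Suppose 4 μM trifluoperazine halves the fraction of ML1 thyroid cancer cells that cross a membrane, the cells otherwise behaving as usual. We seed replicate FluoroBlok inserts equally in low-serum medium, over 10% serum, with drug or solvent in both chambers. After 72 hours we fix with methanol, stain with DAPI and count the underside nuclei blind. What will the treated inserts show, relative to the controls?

The FluoroBlok membrane screens out fluorescence from cells on its upper face, so the DAPI-stained nuclei we count from below belong to cells that crossed, plus any daughters they produced there. Over 72 hours, we might wonder whether slower growth could lower that count and pass for reduced migration. That would require the drug to affect division or survival, but here the cells behave as usual apart from crossing. Growth therefore multiplies both counts by about the same factor and drops out of the ratio. With equal seeding and the same serum conditions, we will see about half as many underside nuclei on the treated inserts as on the solvent controls.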